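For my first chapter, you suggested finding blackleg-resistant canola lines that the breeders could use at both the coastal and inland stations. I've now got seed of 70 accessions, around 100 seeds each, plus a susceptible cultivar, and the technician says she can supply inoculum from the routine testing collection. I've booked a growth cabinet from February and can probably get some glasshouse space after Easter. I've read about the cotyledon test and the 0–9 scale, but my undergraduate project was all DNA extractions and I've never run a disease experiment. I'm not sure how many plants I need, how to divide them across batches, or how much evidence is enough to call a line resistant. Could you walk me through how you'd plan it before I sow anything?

I'd run a pilot, screen everything twice, then confirm the best as adults. First, ask which isolates represent each station and which avirulence genes they carry, because cotyledon resistance is isolate specific. If the collection doesn't cover both sites, isolate from their stubble.

- In February, practise on the susceptible cultivar and a resistant check from the breeders.
- Use one isolate per station and six seedlings per accession per isolate in each of two runs, totalling 24 seeds plus spares. If space is short, split accessions randomly, with both checks in every tray.
- Wound cotyledons at seven to ten days and apply 10 µL of 10⁷ spores/mL. Keep them humid for 48 hours, grow at about 20°C and pinch out true leaves so the cotyledons last.
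- Score at 14 days. Means of 3 or less in both runs make a candidate, and 3 to 5 merits retesting. Repeat batches where the susceptible averages below 7.
- After Easter, test the best 10 to 15 against more isolates and score crown canker at maturity. Self a few spare plants for seed.

Call a line resistant for both stations only after field trials at each. Include some intermediate or susceptible lines if there's room, since cotyledon tests miss adult plant resistance.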